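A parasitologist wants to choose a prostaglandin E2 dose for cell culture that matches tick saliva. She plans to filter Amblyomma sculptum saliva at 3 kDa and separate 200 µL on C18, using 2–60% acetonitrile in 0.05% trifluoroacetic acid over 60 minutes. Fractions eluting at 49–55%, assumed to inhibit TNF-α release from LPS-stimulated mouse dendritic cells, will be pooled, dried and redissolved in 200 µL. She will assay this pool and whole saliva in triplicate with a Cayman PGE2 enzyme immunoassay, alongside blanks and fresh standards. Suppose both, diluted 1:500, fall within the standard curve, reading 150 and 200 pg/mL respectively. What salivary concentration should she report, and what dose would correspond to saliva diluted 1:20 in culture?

The two readings answer slightly different questions. Correcting for the 500-fold dilution gives 100 ng/mL in whole saliva and 75 ng/mL in the pool. Because 200 µL was loaded and the pool was redissolved in 200 µL, no further volume correction is needed. The pool therefore holds 15 ng against an expected 20 ng, an apparent recovery of 75%, which is reasonable after filtration, chromatography and drying.

I did wonder whether the signal could be prostaglandin D2, an isomer that might elute in the same broad window. However, PGE2 immunoassay antibodies discriminate well between the two ring arrangements, and cross-reactivity is typically far below 1%, as the kit insert should confirm. Even at 1%, it would take about 10 µg/mL of PGD2 to produce this reading, or 1 µg/mL to shift it by a tenth. That is implausible beside the simple explanation, since PGE2 is a well-established constituent of hard-tick saliva. Mass spectrometry with chromatographic separation would provide formal identification, but she doesn't need it to choose a dose.

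Interference from whole saliva is the other possibility, but a 500-fold dilution leaves little salt or protein to disturb the assay. Recovering three-quarters of the signal in a small-molecule, hydrophobic fraction also argues against a large artefact. Even if the entire gap were interference, the dose would change by only a quarter.

She should report about 100 ng/mL PGE2 by immunoassay, or roughly 280 nM using a molecular weight of 352.5. Saliva diluted 1:20 then corresponds to a final culture concentration of 5 ng/mL, about 14 nM, which is 1 ng in a 200 µL well. The pool's equivalent, 3.75 ng/mL, is appropriate only if she wants to match that fraction. The 5 ng/mL dose matches saliva's PGE2 content, although other salivary components may add to its biological effect.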